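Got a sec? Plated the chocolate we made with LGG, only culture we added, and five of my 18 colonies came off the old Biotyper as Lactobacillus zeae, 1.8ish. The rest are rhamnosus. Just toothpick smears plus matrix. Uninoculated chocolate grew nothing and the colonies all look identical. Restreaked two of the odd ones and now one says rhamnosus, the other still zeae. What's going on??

They're almost certainly all LGG. Zeae and rhamnosus are close relatives with similar spectra, and a plain smear of rhamnosus can come up as a weak zeae on an old Biotyper library, even one with plenty of rhamnosus entries. A score of 1.8 only supports the genus, and your blank control and the name flipping on restreak both fit misidentification.

Rerun the odd ones from fresh 24 to 48 hour colonies, in duplicate. Smear thinly, add 1 µL of 70% formic acid, let it dry, then add matrix. If scores stay under 2.0, do the full ethanol, formic acid and acetonitrile extraction.

Spot your original LGG alongside, both plain and with formic acid. If it sometimes reads as zeae too, there's your answer. Only if an isolate still differs after extraction would I bother with PCR, using LGG-specific primers or rhamnosus ones that exclude zeae and casei. Meanwhile, count all 18 as presumptive LGG.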